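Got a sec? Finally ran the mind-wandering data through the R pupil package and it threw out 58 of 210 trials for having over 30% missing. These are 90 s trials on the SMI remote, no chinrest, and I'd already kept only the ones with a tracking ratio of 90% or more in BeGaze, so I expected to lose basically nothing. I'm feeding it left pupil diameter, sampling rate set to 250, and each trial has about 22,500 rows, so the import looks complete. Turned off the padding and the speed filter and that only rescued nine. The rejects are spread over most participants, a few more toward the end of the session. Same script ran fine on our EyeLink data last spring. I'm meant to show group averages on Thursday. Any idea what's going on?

Most likely the loss is real. SMI's tracking ratio doesn't count blinks as lost, and its blinks apparently have no maximum length, so long dropouts can pass your 90% screen. SMI also writes rows even without a pupil. Count zeros, blanks and blink samples for each eye in a few rejected trials in the raw export, and plot both pupils with blink labels. Real blinks last a few hundred milliseconds, in both eyes.

- If only the left is bad, use the better eye per trial, with its own baseline. Simple averaging creates steps whenever one eye drops out.
- If both are bad, "blinks" lasting seconds suggest lost tracking or closed eyes, so don't interpolate them. Also check whether that 90% covered the whole recording rather than each trial.
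- If both look fine, look for leftover EyeLink settings, especially size limits, since SMI reports millimetres or pixels.

If the loss is real, apply the 30% rule to just your analysis window (say, 10 s before each probe), screen baselines separately (start with no blink over 500 ms) and show Thursday's averages with and without the rescued trials.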